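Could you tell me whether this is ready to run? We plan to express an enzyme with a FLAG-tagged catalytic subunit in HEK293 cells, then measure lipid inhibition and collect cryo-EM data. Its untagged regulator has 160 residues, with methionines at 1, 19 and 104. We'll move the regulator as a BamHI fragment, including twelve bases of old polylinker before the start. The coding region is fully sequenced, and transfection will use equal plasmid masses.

Most people would ask about mutations, but your sequencing has dealt with those.

I would look at the material that travels with the verified part. Bases left ahead of a correct gene can make a shortened protein the main product, probably by shifting translation to a later start. If that protein still binds its partner, purifying through the partner won't remove it.

Your twelve bases sit ahead of just such a second start, methionine 19. Beginning there would remove eighteen residues, about 2 kDa. If those residues help sense the lipid, you could get an active complex and a handsome map, and wrongly report an unregulated enzyme with a flexible terminus. The evidence for this is thin and many leaders are harmless, but the precaution is cheap.

So remove the remnant before you transfect. Amplify with a forward primer containing only a clamp, the cloning site, a Kozak element and the start of the coding region, keeping the native second residue. Also build a version that deliberately starts at methionine 19, and sequence both from the promoter through the downstream junction. Run the purified complexes side by side on a gel that resolves 1–2 kDa. You want one regulator band above the control. Before booking the microscope, compare specific activity and lipid dose response for both complexes and the enzyme alone, and investigate the construct if all three behave alike.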